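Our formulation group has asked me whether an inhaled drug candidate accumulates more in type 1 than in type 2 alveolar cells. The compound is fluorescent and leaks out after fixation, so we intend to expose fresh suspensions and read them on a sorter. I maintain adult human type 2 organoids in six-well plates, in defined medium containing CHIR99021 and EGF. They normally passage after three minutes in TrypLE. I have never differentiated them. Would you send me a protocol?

The key is to add a LATS inhibitor while leaving your growth medium intact. Many protocols also strip out Wnt activators and growth factors. Although that gives strong type 1 staining, adult organoids can end up shrunken, vacuolated and nearly impossible to disperse unharmed. Damaged membranes would distort drug accumulation. AGER is induced without the stripping, and the type 2 cells that persist supply your comparison population.

1. Let the organoids grow for approximately ten days.
2. Supplement the complete medium, including CHIR99021, growth factors and its usual inhibitors, with 10 µM TRULI. This concentration is taken from other protocols and may need adjusting.
3. Replace that medium every second or third day over seven days. The organoids should keep enlarging while becoming darker and denser, and some may adhere to the plate.
4. Disrupt each well's domes in about 1 mL of TrypLE and incubate at 37°C.
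5. Set aside your three-minute habit, as treated organoids can require up to thirty. Pipette and assess them every four minutes, and finish as soon as the suspension is mainly single cells.
6. Dilute into 10 mL of cold wash medium and spin for five minutes at 400 × g. Remove leftover matrix with another wash.
7. Return the cells to 37°C for drug exposure. Use AGER, a type 2 marker and a viability dye to distinguish the living populations.

Do a practice run, particularly because this approach was established with heregulin-1 in place of your EGF. Its health advantage is an observation about growth, appearance and handling rather than a measured viability figure. Select the dose and digestion time giving the most live AGER-positive singlets from each dome. Also compare the suspension with undigested organoids stained for AGER and SFTPC, since the enzyme may destroy delicate cells or remove the surface epitope.

Report the results as applying to type 1-like cells, most of which will be only partway through the transition.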